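Dear student,

Antibodies to CD4 are used to count or remove helper T cells, and panels designed for mice assume that B cells won't bind them. In rat spleen, most B cells of the marginal zone do, so they get counted as T cells. A label's reputation travels more easily than its specificity.

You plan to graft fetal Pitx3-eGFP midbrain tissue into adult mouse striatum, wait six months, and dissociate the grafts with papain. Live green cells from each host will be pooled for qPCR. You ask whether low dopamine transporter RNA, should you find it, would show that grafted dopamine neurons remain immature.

You too are trusting one label in new surroundings. Whatever else carries it joins the sample, and its traits get assigned to the cells you wanted. Read GFP for CD4, and other Pitx3-expressing neurons for the B cells. If they make little transporter, a graft with perfectly mature dopamine neurons could be judged immature.

Your case has a further complication. In adult midbrain, Pitx3-eGFP marks Dat-low neurons, about half of them non-dopaminergic, and dissociation and sorting can turn this tenth of labelled cells into a majority. I don't know whether grafts behave alike, so reserve some for sectioning. Count GFP, TH and Slc6a3 overlap there and in a sorted aliquot, which should reveal any distortion.

Then add a second test of identity. Since transporter level is your outcome, selecting on it would be circular. Sequence single cells, identify dopamine neurons by Th and Slc18a2, and report Dat-high and Dat-low clusters separately, with their proportions taken from the intact grafts.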